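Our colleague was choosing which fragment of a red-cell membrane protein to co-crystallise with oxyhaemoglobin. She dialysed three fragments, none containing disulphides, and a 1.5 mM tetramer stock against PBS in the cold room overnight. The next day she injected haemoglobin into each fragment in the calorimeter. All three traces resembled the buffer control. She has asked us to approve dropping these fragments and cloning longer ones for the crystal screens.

The cloning should wait, because these runs cannot eliminate any fragment. All three used oxyhaemoglobin that had stood overnight above about 1 mM without reductant. Even at 4 °C, that treatment can hide a low-micromolar interaction, probably because autoxidation releases superoxide and peroxide that damage binding surfaces. Longer constructs could fail in the same way, and a normal haem spectrum would not show that the side chains were intact.

She should repeat the selection as follows.

1. Most importantly, start with fresh proteins and dialyse them overnight at 4 °C against excess PBS containing fresh 1 mM β-mercaptoethanol, or 70 μL of neat liquid per litre. Treating the old samples may not restore them. Save the dialysate for dilutions and blanks.

2. Inject about 1.3 mM tetramer in 2 μL steps into 130–200 μM fragment at 25 °C.

3. Subtract a complete haemoglobin-into-dialysate run, since tetramers dissociating on dilution produce their own heat signal. One fragment per αβ dimer corresponds to 0.5 tetramers per fragment.

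4. Cross-check with fresh proteins gel-filtered into the same buffer. Promptly titrate 600–800 μM fragment into 20–40 μM haemoglobin and subtract a fragment-into-buffer blank. This can work without reductant. Expect roughly similar affinities, although solubility may prevent saturation.

5. Test a known binder against the original and protected haemoglobin. Binding to only the protected sample shows that handling was at fault. This check matters because the precaution rests on narrow evidence, and oxidation is an inferred cause.

6. Only then, if traces remain flat, change the temperature in case the binding enthalpy is near zero. Confirm negatives by pull-down or NMR, which can detect binding whose heat is lost in the background.

Any fragment that binds can go into crystal screens. Longer constructs become worthwhile if all three remain negative.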